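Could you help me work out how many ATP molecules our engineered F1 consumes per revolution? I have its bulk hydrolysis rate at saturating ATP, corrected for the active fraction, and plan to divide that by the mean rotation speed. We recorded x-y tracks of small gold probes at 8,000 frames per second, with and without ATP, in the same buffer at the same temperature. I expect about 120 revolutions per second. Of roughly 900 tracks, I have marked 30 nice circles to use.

Secure the denominator first. Your bulk rate averages over all active enzymes, whereas those circles may be a slow minority. A speed that is a fifth too low would turn three ATP per revolution into nearly four, suggesting wasted fuel. Counting angles on the messier tracks would miss turns, so let spectra both choose and time the probes.

1. Start from all 900 tracks, dropping doublets and tracks that hop between probes.
2. Fourier transform x + iy to obtain forward power F and backward power R.
3. Evaluate sum(F − R)/sum(F + R) between 6 and 4,000 Hz.
4. For probes that pause, use the longest stretch above one-third of their top speed. Fit a Gaussian to F − R, and take its center as the speed.
5. Accept scores of at least 0.15 overall and 0.2 during rotation, provided the Gaussian holds at least 80% of the difference area. Ignore track shape, and raise the thresholds until hardly any ATP-free probes qualify.
6. Divide your hydrolysis rate by the mean accepted speed.

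Also compare your marked circles with the remaining rotors, since I cannot predict the gap on your setup.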